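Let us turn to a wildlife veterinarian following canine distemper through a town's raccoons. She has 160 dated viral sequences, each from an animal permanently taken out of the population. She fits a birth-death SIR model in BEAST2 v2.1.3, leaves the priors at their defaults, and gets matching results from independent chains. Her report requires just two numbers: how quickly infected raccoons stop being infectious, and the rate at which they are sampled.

She can report both, with credible intervals. We would hesitate if she wanted population size or per-pair transmission, because these settings can make the first about five times too large and the second about ten times too small. Approximate Bayesian computation, comparing tree shapes through a kernel, generally recovers those better.

But look at her question. She needs removal and sampling rates, where BEAST2 is the more accurate choice. Experience with these methods is limited and mixed, so in her place you should confirm that simulated alignments return the rates you put in.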